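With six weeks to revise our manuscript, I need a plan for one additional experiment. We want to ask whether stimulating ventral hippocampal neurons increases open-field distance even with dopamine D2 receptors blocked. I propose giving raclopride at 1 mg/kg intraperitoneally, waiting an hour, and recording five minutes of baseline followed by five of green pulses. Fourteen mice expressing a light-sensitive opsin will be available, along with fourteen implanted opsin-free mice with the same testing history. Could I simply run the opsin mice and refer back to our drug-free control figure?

You will need all twenty-eight. Under exactly the conditions you propose, opsin-free mice walk farther while green pulses reach the ventral hippocampus. They show no such increase without raclopride, so your drug-free figure cannot tell you how much of a drugged response requires the opsin.

Spend the first fortnight on the main comparison. Give half of each group raclopride first and half saline first, then swap three days later. Hold light power, pulse timing and prior exposure equal.

Reduce each recording to metres per minute during light minus metres per minute at baseline. Leave percentages out, because drug-slowed mice turn modest gains into impressive ones. Show all four conditions, since merging the control sessions can bury their rise.

Next, subtract the control mean from the opsin mean for each injection and put a confidence interval on each difference. State that this estimates the opsin-specific response on the assumption that the two contributions add. Test weakening by comparing the differences directly, respecting the pairing within mice. If the response shrinks, mention general motor suppression alongside pathway blockade as a possible reason.

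Afterwards, so that exposure stays matched for the main test, give the controls two more raclopride sessions. Attach the cable in both, run the laser in only one, counterbalance the order and analyse the same minutes. A larger gain or smaller loss with the laser points to light, in which case try shielding the connections and retest to learn whether it helps. Comparable gains point to drift, so keep later comparisons time-matched and vary onset. Tight intervals showing no gain and no difference mean the issue is negligible on your equipment.

Whichever you find, base the revision on the two drugged groups. If their difference has a wide interval covering zero, tell the editor that survival is unresolved. If the interval lies entirely in favour of the opsin mice, write that the effect survives raclopride.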